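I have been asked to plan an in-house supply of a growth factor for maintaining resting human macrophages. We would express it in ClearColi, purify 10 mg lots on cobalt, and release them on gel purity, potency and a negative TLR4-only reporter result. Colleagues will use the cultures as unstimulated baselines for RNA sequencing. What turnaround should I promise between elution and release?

The release list lets silence in one pathway stand for silence in all. When detection depends on a step that real activity can do without, some activity gets scored as none. I remember this from mapping DNA-bound proteins with an attached nuclease: shorten the connector and the cuts can disappear, probably from lack of reach, so a binder looks like a non-binder.

For us, the dispensable step is TLR4 signalling. ClearColi protein can activate monocytic cells without it, probably because lipoproteins come along. Whether enough would be present at our dose needs checking, but if so, everyone's resting baseline would be partly stimulated.

I will therefore budget for polymyxin B resin, which can cut this activity substantially even when TLR4 reads negative. The evidence is narrow, so I need a recovery pilot first. Each lot then gets overnight dialysis and 8 hours at room temperature with 2 ml of washed resin, at 1 mg/ml protein. Next comes a 24-hour titration against concentration-matched untreated protein on THP-1 NF-κB reporters with added TLR4, MD2 and CD14. The basic line could reassure me falsely, however well it sees synthetic lipopeptide. I will quote one working week, with release conditional on the culture dose reading no higher than buffer.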